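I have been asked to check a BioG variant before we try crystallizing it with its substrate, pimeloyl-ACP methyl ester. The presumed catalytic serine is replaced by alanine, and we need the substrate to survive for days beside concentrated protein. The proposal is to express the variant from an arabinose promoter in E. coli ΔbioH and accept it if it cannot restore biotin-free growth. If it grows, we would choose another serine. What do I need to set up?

I need to settle the expression level first. BioV, which does the same job, still rescues ΔbioH without its catalytic serine when induced, yet fails uninduced. I can't assume BioG shares that behavior, but if it does, an arabinose plate would send us off to mutate the wrong residue.

First, I'll transform the strain with the variant, wild-type BioG and empty vector.

Second, I'll pour biotin-free M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids and 0.1 U/mL avidin. Half the plates get 0.02% arabinose. All three strains go on both kinds, and on a biotin-supplemented plate so that I know they are viable.

Third, I'll read the controls. Empty vector should fail under selection. If the wild type grows without arabinose, that plate decides. If it doesn't, my best guess is to raise arabinose from zero and use the least that supports it, in the hope that a difference shows there. If the variant also grows uninduced, glucose or a lower-copy plasmid might reveal a defect.

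Fourth, I'll compare the variant's two plates. Failure on both would support our assignment. Growth only with arabinose would also fit a missing nucleophile, while warning me that some activity remains.

Fifth, I'll purify both proteins and compare them across dilutions. For BioV the useful series is 3, 10, 30 and 100 nM, since its serine mutant cleaves substrate above about 300 nM. I'll borrow that as a starting range, though BioG's limit could lie elsewhere. A crystallization drop holds far more protein than that, so I'll also check substrate survival at the concentration and duration we intend to use.

I won't reject this variant for growing on arabinose. If it fails uninduced beside a growing wild type, is defective in the dilution series and leaves the substrate intact under drop conditions, it goes into trays.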